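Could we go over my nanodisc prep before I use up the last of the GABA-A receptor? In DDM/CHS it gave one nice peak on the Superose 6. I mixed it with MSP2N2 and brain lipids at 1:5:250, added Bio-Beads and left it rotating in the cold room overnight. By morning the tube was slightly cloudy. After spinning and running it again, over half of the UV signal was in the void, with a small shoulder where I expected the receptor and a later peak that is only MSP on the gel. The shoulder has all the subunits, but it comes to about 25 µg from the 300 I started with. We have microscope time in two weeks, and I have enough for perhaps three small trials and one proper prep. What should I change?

My best bet is too little lipid: 50 per MSP2N2 is lean and would explain both aggregation and free MSP. Rapid detergent removal comes next. Check that your lipid stock dissolves clear in DDM, preincubate with receptor for 30 minutes, then try:

1. Use 1:5:600 with your usual beads to test lipid alone.
2. Keep 1:5:250, adding beads in three hourly portions to test removal rate.
3. Combine both changes.

Compare receptor peaks by tryptophan fluorescence SEC, which needs only a few micrograms, and scale up the winner. Run the pellets and voids on a gel, since liposome scattering inflates UV.

If all three fail, reconstitute on affinity resin to keep receptors apart, or freeze in detergent. Save your 25 µg, which could suffice for graphene oxide grids.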